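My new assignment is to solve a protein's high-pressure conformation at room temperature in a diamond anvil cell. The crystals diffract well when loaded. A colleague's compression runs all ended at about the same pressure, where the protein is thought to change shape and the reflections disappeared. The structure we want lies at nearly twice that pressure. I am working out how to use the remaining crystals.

I must park a fresh crystal overnight well below the pressure where those runs ended. I will start at two-thirds of that value, wait 12–16 hours even if diffraction fades somewhat, recheck the pressure and only then go higher. Driving straight through probably traps mixed conformers, because the lattice switches together only slowly. Neither a gentler crossing nor a rest at the target is known to replace the early wait. Support for these settings is slim, so if my crystal fails, I will lengthen or move the hold with another.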